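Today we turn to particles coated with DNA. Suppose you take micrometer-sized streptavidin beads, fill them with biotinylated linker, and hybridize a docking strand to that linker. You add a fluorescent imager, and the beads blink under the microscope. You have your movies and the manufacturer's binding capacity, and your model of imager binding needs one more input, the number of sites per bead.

Count that number, because imagers may find only hundreds of sites where capacity promises 300,000. This gap is documented for just one bead product, so measure yours. Image the whole bead with inclined illumination and astigmatism, choosing concentration c and duration t so that k_on × c × t is near one. Merge consecutive localizations into binding events. Then simulate beads with different site numbers and find which reproduces your event total, roughly events divided by k_on × c × t. The answer depends on your assumed on-rate, so carry that same rate into your model.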